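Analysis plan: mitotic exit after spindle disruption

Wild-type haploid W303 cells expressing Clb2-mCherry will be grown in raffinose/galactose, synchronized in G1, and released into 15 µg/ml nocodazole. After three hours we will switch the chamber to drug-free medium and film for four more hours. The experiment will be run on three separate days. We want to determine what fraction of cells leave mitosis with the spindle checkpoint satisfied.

The primary outcome will be Mad2 status at the onset of Clb2 degradation. Cyclin loss alone establishes only APC/C activation. Under these conditions, somewhat more than half of complete degraders can be expected to slip, so counting them all as recovered would inflate satisfaction two- to threefold. The likely cause, suggested by modelling, is that the arrest weakens as kinetochores gradually reattach, letting APC/C fire before the last is captured.

Acquisition. We will add Mad2-GFP to the strain and record both colours from G1 onward, with eleven Mad2 planes spaced at 0.3 µm.

Onset. Clb2 will be background-subtracted, averaged over mother and bud, and smoothed. Onset is the first frame of sustained decline.

Categories. Cells that stay arrested and cells that lose less than half their signal within 90 minutes of onset will be tabulated as two separate groups.

Localization. Mad2 stacks will be deconvolved, maximum-projected and passed through a Laplacian-of-Gaussian filter. The highest value in a cell will be its index, and the threshold will be 1.1 times the largest G1 index.

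Classification. Complete degraders above threshold at onset count as slipped, and those below as satisfied. We will repeat the tally at nearby thresholds. Neither exit time nor successful division will enter the decision.

Residual signal. We will sum a 5×5 pixel box around each focus in average projections without deconvolution, anticipating more Mad2 in earlier slippers.

Cross-check. A strain with one fluorescently marked chromosome will give a missegregation frequency p. We will compare 1 − (1 − p)^16 with the slipped fraction, assuming that all 16 chromosomes behave alike and independently. Agreement would support the scoring without proving that every slipper missegregates.

Scope. Mad2 reports attachment indirectly, and our fractions will describe this protocol only. Movies with unusable GFP will be reported as APC/C activation with attachment unknown.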